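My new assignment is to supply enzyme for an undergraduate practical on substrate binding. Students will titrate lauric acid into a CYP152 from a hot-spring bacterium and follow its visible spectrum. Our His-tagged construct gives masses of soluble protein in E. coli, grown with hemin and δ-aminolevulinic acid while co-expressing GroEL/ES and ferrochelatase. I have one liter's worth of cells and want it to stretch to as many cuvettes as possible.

Ordinarily I'd go straight from lysate to nickel resin, but the tag binds whether or not the enzyme contains heme. Even a well-fed culture can leave every other molecule empty, and those give the students no Soret signal.

So the cleared lysate gets a 16-hour soak with hemin first. The dose is 2% of the total protein mass, counting all the E. coli proteins too. For 25 mL at 20 mg/mL, that means 10 mg. I'll follow ordinary handling practice by dissolving it in a little dilute NaOH, dripping it in, checking the pH and rocking the foil-wrapped tube at 4 °C. Afterward, a spin removes precipitate, and Ni-NTA and desalting take away leftover hemin.

That extra day could fill three cuvettes for every two I'd otherwise get. About a quarter of the enzyme will probably stay empty, and soaking it again is unlikely to help.

I can't assume this homolog behaves like its relatives. I'll keep some lysate untreated, purify both, and compare heme per enzyme, total activity and the laurate response near 390 nm.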